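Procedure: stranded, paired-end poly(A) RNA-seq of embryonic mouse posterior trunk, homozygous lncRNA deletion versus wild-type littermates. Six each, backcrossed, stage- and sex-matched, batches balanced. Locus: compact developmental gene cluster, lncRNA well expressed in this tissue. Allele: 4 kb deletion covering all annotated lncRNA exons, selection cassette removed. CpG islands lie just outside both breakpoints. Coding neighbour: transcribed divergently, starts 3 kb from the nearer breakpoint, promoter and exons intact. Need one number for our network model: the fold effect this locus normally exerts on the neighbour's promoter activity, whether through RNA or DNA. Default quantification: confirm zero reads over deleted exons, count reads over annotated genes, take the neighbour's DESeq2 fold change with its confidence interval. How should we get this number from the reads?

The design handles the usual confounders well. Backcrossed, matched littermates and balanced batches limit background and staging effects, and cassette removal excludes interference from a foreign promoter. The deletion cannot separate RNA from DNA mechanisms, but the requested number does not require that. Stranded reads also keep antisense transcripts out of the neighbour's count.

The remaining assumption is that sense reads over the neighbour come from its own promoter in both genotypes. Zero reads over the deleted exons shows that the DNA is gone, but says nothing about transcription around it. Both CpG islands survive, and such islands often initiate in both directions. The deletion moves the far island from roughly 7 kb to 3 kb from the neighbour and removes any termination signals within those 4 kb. What matters is which transcript could keep its start but lose its end. Anything heading from the near island towards the neighbour never crosses the deleted segment, so its route is unchanged. A transcript heading that way from the far island, however, might normally stop within those 4 kb. In the mutant it could continue into the neighbour and use its polyadenylation site. That RNA would survive selection, lie on the correct strand and be counted, mimicking derepression or concealing lost activation in all six mutants.

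The layout cannot establish whether such a transcript exists, but the reads can test it. I recommend aligning to wild-type and deletion sequences with novel splicing allowed, then comparing strand-specific coverage across the whole interval in both genotypes. Because splicing could leave the 3 kb gap nearly empty, also look for junctions or read pairs joining upstream sequence to the neighbour's exons.

If coverage is adequate and shows no extension, use the DESeq2 wild-type/mutant ratio and its interval as a steady-state proxy for the promoter effect. If there is appreciable readthrough, report the change as an effect of this allele and keep it out of the model. Subtracting the extra reads would not rescue it, since transcription through a promoter can itself alter that promoter's activity.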